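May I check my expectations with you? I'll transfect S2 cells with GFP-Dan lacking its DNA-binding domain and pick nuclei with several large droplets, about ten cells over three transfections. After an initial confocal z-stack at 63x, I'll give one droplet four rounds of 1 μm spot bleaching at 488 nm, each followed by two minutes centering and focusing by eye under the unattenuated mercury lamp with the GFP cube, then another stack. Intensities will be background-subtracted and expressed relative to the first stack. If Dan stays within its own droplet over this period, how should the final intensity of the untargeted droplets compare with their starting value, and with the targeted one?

Without exchange, untargeted droplets should keep their signal, provided nothing else bleaches them. Could the other illumination do that? Five confocal stacks might cost a little, but the unattenuated mercury lamp lights the whole nucleus for eight minutes in total. At 63x, that should bleach GFP substantially. Background subtraction and normalising to the first stack won't correct it, so the loss would mimic Dan moving between droplets. I'd focus with dim transmitted light and measure unbleached neighbouring nuclei as controls. As planned, even if Dan stays put, expect the untargeted droplets to finish well below their starting intensity, with the targeted one dimmer still, and possibly all near background.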